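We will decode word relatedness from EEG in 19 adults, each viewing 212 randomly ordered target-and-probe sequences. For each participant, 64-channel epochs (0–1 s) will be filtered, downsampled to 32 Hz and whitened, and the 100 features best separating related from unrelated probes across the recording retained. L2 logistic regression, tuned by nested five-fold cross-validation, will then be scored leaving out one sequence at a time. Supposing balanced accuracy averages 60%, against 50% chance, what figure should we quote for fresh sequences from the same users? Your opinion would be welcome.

Leaving out one sequence at a time could look optimistic, but it is a reasonable way to estimate performance on new sequences from the same user. It keeps probes sharing a sequence together, and random ordering limits the scope for slow drift to predict the labels. It works provided the held-out sequence plays no part in building the model.

Here it does play a part. The 100 features are chosen using labels from the whole recording, including every sequence later used for testing. With 64 channels and about 32 time points, there are roughly 2,000 candidates, and some will separate the classes by chance. Those chance differences extend into the test sequences because those sequences helped select them. Nesting the regularisation tuning does not undo this, and averaging over 19 people preserves a bias they all share.

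With hundreds to a few thousand epochs per person, this selection can plausibly produce ten percentage points above chance from noise alone. Real decoding is plausible, given the N400, but its contribution cannot be recovered from this score.

Repeat the analysis with whitening and feature selection fitted inside each training fold, including the inner tuning folds, and check it by permuting labels through the entire pipeline.

No figure for fresh sequences can be quoted yet. Quote the corrected accuracy, with a confidence interval across participants, and expect it to be below 60%, possibly near chance.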